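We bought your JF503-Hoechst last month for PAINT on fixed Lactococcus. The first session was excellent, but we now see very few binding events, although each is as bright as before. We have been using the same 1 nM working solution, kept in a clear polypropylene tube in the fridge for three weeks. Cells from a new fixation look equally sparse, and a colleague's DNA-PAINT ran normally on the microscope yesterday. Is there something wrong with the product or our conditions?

The likeliest problem is the stored 1 nM working solution, and your stock is probably fine. Hydrophobic dye conjugates adsorb to polypropylene, and at this concentration three weeks can remove much of the probe. Fewer events of unchanged brightness fit that well, while the new fixation and your colleague's run make a one-off bad sample or general microscope fault unlikely.

1. Make a fresh dilution. Bring the stock to room temperature, mix well, prepare a roughly 1 µM intermediate in DMSO, and dilute that to 1 nM in imaging buffer just before use. Image the same well with the old solution and then the fresh one, keeping the settings identical, and count events per cell over a few thousand frames. Recovery confirms that the old solution was at fault. Light exposure in the clear tube may have contributed, but the remedy is the same.
2. If it is still sparse, check probe access. Both fixations could share a changed reagent or step, and the Lactococcus wall is a substantial barrier. Compare with your first session's protocol, make fresh buffer and permeabilisation reagents, and try a short lysozyme treatment, starting around 1 mg/ml for 5 to 10 minutes. Staining a spare well with DAPI will confirm that the nucleoids are intact, although that smaller dye enters more easily.
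3. If the cells look fine, test the stock. Try an unopened aliquot if you have one, and titrate 1, 3 and 10 nM, ideally also on fixed, permeabilised mammalian cells. If fresh dilutions perform poorly there too, send us the lot number, storage history and a short raw movie from each session so we can investigate.

For future sessions, keep small DMSO aliquots at −20 °C, dry and protected from light. Make aqueous dilutions on the day in low-binding tubes, with as few transfers as possible. Rinsing the chamber once with probe solution before filling also reduces losses to its walls.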